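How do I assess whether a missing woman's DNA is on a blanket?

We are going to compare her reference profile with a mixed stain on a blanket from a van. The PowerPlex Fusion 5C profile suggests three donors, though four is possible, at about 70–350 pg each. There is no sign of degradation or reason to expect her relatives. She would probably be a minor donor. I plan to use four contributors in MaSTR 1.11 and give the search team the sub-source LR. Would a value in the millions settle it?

No. If the stain really holds three people, your four-person run will give non-contributors sub-source values, which MaSTR calls Simple LRs, from about ten thousand into the tens of billions. She could score millions without any of her DNA being there. Read the Overall LR, tagged "sub-sub-source", which stays under or close to 1 for non-contributors in that situation and remains strongly supportive for real donors.

Start by testing your installation. Take a three-person mixture whose donors you know, run it as three and as four, and write down both LRs for the donors and a handful of other people. Add a large set of simulated non-contributors at each count, of whom no more than about one in a thousand should reach 1,000. If only Simple pushes non-contributors well past 1, go on with Overall. If both do, look into the model first. If neither does, check how your version defines them and try other mixtures.

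Then run the blanket as three and as four. The second run adds about 3–30 minutes. Its payoff on evidence of unknown makeup hasn't been pinned down, but you have good reason not to rely on three alone. With one contributor too few and none known, Overall sends most true minor donors below 1, which could turn the search away from the right van. Entering a minor donor, perhaps the driver, as known in an undercounted model can make both LRs exclude even the largest donor.

Why does Simple come out so much higher? It ignores which contributor position she occupies. A real donor has to be the same contributor at every locus. Overall enforces that, calculating a whole-profile LR for each position and then averaging them, so it addresses whether she is there at all.

Give the team the Overall LRs from both runs, and if they point different ways, say that the answer depends on how many people contributed.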